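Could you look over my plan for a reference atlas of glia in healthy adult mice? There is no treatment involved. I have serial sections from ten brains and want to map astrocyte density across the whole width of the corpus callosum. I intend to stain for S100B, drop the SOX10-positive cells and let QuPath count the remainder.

Test the marker at each position before mapping. In healthy lateral callosum, S100B may miss up to about two fifths of GFAP-positive cells, so your atlas could show a false gradient. Evidence is limited, so co-stain spare sections for GFAP, S100B, SOX10 and DAPI. Among SOX10-negative cells carrying either astrocyte marker, calculate the fraction each labels, separately for midline and lateral fields. These fractions overlook astrocytes lacking both. Choose a marker with consistently high coverage, however awkward to segment, or validate ALDH1L1 if neither qualifies. Label the map as marker-positive density.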